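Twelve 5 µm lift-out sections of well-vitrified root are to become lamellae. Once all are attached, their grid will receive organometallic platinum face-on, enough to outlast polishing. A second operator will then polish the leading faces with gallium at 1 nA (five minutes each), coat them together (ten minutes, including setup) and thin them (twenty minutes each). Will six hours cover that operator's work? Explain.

**Model answer:** Replacing badly frozen samples often upsets schedules, but this tissue is well vitrified. Polishing before coating raises another question, since a beam entering unprotected material probably carves grooves that the coat inherits. With bare section tops, this can streak lamellae even at low current, forcing repeats.

Here, however, the face-on deposition follows sectioning, so the polish already passes through a cap. No extra coating or slower polish is called for. Outcomes vary among labs, so check the faces during routine imaging.

The work takes 60 + 10 + 240 = 310 minutes, leaving 50 spare. Book six hours, polish through the existing cap at 1 nA, coat the faces and thin.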